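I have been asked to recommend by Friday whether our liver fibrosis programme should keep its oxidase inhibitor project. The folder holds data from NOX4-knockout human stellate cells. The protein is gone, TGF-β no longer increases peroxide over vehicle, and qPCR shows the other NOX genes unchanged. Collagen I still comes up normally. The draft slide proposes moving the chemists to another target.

That slide assumes peroxide is low, but I only know it is flat. These knockouts can have higher basal H₂O₂, sustained by NOX1, whose expression holds steady while the shared subunit p22phox rises. I need H₂O₂/(mg protein × hours) for both genotypes, with and without TGF-β, plus blots of p22phox and the other partners. Then I will transiently silence NOX1 in the knockout. If peroxide and collagen induction both fall, oxidases remain a target. Labs differ on this, so my recommendation waits for that check in our cells.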